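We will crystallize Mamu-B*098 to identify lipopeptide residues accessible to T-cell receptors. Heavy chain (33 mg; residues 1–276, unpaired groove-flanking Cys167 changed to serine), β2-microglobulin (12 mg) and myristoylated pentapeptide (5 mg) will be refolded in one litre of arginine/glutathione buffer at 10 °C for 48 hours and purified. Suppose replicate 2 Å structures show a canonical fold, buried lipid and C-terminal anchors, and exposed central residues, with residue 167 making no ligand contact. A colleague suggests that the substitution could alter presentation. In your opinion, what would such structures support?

The structures would support a model in which Mamu-B*098 holds the lipopeptide by its myristoyl chain and C-terminal residue, leaving the central residues available to T-cell receptors. The Cys167Ser substitution is very unlikely to change that conclusion.

Your colleague's question is reasonable because position 167 flanks the end of the groove. To alter presentation, however, the change would have to remove a structural bond, disturb the local packing or modify a ligand contact. This cysteine is unpaired, so no disulfide is lost. Serine replaces one sulfur atom with a somewhat smaller, more polar oxygen, and the canonical fold argues against any appreciable rearrangement. At 2 Å, the side chain and nearby ligand should be placed well enough to trust the absence of contact. Restoring the sulfur would add only a fraction of an ångström in reach, which gives it no plausible way to dislodge a buried fourteen-carbon chain or turn the exposed residues inward. Meanwhile, removing the free thiol usefully limits incorrect disulfide formation during 48 hours in glutathione buffer.

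Agreement between replicates adds confidence in the ligand's pose. I would report the substitution in the methods and identify the exposed central residues as the candidate receptor contacts, without requiring a wild-type structure. Which of those residues a particular receptor actually uses is the next question, and T-cell assays with substituted lipopeptides would address it.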